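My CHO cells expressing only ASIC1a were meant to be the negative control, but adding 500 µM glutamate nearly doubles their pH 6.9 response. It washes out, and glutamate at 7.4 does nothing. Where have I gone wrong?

You have probably done nothing wrong. Glutamate potentiates ASIC1a directly by increasing its proton sensitivity, without opening it at pH 7.4. That fits your result and requires no glutamate receptor.

First exclude a pH shift, since 500 µM glutamic acid can lower 10 mM HEPES saline by 0.1 unit or more, enough to mimic this. Use monosodium glutamate and match the finished solutions within 0.02 unit.

If the effect survives, compare activation curves with and without glutamate, alternating applications a minute apart. Expect a shift towards higher pH with little change in the maximum. Use untransfected cells as your negative control, and confirm that 100 µM amiloride suppresses the enhanced current. To test NMDA receptor involvement in your main experiment, use MK-801 or pure D-AP5. The L isomer in DL-AP5 also potentiates ASIC1a, as do NMDA, AMPA and aspartate.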